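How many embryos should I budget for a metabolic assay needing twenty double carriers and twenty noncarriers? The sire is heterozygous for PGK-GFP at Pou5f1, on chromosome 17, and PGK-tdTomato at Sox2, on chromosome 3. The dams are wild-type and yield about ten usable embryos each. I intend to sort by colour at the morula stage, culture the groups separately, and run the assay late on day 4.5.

Linkage would upset the usual arithmetic, but your insertions are on separate chromosomes.

The hidden assumption is that inheriting a label and displaying it are the same event. When a label is embedded in a gene that switches on during development, display can wait for that gene. The reason is unsettled, with local enhancers or chromatin as candidates. Your visible fraction for each colour is therefore p = t × d, where t is transmission and d is the share of carriers detectable at that stage.

In morulae, d should be near one for green and near zero for red. You would get half green and half dark, with almost no visible doubles however many females you ordered. About half of your supposed noncarriers would also carry the Sox2 insertion.

Fix the schedule before the numbers. Each PGK reporter needs its own onset, taken from its host's strong zygotic expression: about the eight-cell stage for Pou5f1, and the blastocyst for Sox2. Move the sort to day 4.5, just before the assay. Both values of p should then approach one half, giving a quarter in each class. Eighty embryos would meet your target only on average, so allow about 120, from twelve dams. Beforehand, track a small batch individually beside noncarriers and genotype it to measure d for each colour, then adjust the order if either falls short.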